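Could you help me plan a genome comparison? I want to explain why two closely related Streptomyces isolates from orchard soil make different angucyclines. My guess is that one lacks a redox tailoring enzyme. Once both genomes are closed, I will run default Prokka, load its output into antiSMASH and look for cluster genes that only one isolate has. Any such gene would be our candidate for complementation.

Comparing Prokka-based gene lists is customary, but it can manufacture the very loss you expect. Prokka's defaults throw out any coding sequence overlapping a predicted tRNA, on either strand, so antiSMASH shows a gap where the DNA holds a gene.

Give antiSMASH both genomes as plain FASTA, with `--genefinding-tool prodigal`, and pair the cluster genes by protein similarity and position. Count a recovered gene with close homologues as present, noting the annotation conflict. Take a candidate forward to complementation as a missing gene only when tblastn also confirms its absence.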